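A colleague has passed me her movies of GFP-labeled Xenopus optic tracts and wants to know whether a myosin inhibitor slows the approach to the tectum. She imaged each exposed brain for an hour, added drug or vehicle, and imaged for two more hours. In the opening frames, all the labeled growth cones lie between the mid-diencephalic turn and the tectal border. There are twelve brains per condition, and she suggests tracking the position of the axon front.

I'll track the front as she suggests, calculate its speed before and after addition in each brain, and compare the changes between drug and vehicle while blinded.

I would distrust that score if axons still had to negotiate the turn under treatment. Many could then stop there while the leaders advanced normally, and I would need the greatest width beyond the turn divided by the width at it. Here every labeled growth cone had cleared the turn before dosing, so none can be held there. The front's advance answers her question.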